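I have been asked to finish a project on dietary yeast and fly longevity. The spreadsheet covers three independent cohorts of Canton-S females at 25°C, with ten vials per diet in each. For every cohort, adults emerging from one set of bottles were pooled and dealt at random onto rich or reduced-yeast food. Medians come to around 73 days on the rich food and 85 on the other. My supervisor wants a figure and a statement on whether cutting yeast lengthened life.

My first question with any long-lived group is whether its comparison group was simply unwell. That is a real danger when the groups come from stocks with separate histories. Nora virus passes through feces and often goes unseen, so one stock can carry it for years while its neighbor does not. A control that loses a fraction f of its life hands the other group an apparent gain of f/(1−f). Gains of 30–60% seem possible this way, though the evidence on size is thin.

With two such stocks, I would test both by RT-qPCR. If either were positive, I would bleach embryos from both, let bacteria return from fresh food, and keep retesting. I would take no comfort from a control median of 45–60 days.

Here, however, the flies came out of the same bottles and were assigned at random. There is no second stock to bring its own infection into one arm, and no second genotype to tolerate an infection differently. A median of 73 days is also reasonable for healthy flies at this temperature. I can treat this as the straightforward diet experiment it appears to be.

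First I will check the death records and mark escaped flies as censored. Next I will draw Kaplan–Meier curves for each cohort and look over the individual vials for recorded mishaps, such as dried food. Then I will extract the six medians, one per diet per cohort, and run an ANOVA with diet and cohort as factors. Vial mates share conditions, so I will not count them as independent replicates. With one planned comparison, no multiplicity correction is needed.

The figure will show the curves beside the paired medians. If the confidence interval supports it, I will write that reducing yeast extended median lifespan by about 12 days in these females.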